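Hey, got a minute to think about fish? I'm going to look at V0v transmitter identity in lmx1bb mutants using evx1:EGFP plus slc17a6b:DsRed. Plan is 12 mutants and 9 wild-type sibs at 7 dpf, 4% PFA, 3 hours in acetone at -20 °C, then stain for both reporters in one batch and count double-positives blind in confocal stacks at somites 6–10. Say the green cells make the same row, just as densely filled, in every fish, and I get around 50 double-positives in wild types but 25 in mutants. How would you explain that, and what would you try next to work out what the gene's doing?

An equally full green row argues against V0v cells dying or never forming, so what's changed is how many express the glutamatergic reporter. Acetone can dim native fluorescence, but you're staining for both proteins in one batch, so it shouldn't halve the count only in mutants. The likeliest explanation is that a subset of V0v neurons needs lmx1bb to acquire or maintain glutamatergic identity.

Next, I'd run slc17a6b in situs from about 1 to 7 dpf, since DsRed lingers after transcription stops. A deficit from the outset would suggest failed specification, while a later decline would suggest failed maintenance. Add gad1b and slc6a5 probes to see whether those cells turn inhibitory.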